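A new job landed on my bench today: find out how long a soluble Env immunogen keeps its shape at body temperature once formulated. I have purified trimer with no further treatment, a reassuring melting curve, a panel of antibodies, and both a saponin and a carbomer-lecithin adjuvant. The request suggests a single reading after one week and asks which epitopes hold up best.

My first thought was that the apex would loosen while the receptor site survived. But I need to allow for having nothing left to rank. Around 20% carbomer-lecithin can take both signals to background by day three, even for a heat-stable trimer. With saponin I would expect something like half to remain at one week.

So the carbomer tubes need pulling at 0, 2, 6, 12, 24, 48 and 72 hours, with the last ones diluted as little as possible. I will keep saline and saponin tubes going for the full week.

I need a quaternary antibody and one that accepts monomer or trimer, each scored as 100 × current response / untreated starting response in the linear range. Dividing one by the other would conceal their joint decline. An open-form antibody gets reported directly, and its silence proves nothing without a native gel.

If binding collapses, I will switch adjuvant or repeat with glutaraldehyde-fixed trimer alongside. Surviving signal from fixed protein would also argue against assay interference. This behavior is known for only a few trimers, so my pilot decides.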